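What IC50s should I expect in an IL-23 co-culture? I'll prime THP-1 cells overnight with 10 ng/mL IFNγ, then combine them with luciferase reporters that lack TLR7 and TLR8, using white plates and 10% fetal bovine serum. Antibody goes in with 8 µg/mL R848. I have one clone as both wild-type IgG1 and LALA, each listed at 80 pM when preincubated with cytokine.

Best answer: People will warn you about R848 triggering the reporters directly, but yours lack its receptors.

What matters more is that you are giving up preincubation. Any neutralizer that has to catch molecules as they leave one cell for its neighbour is in a race it was previously spared. That race, along with high concentrations near the source, probably explains why such assays can take more inhibitor.

Both your antibodies face this handicap. The wild type, however, can dock on CD64 on the primed producers, which appears to win back the lost ground. If you treated LALA as the unchanged control, you would think it had gone bad, and then wonder why docking had done nothing for the wild type.

Expect roughly 80 pM for wild type, with no real gain over the soluble assay, and roughly 800 pM for LALA. Treat these as range-finding figures, since anything from 400 to 1,600 pM would be unsurprising for LALA. Get your own baselines by premixing with conditioned medium, then titrate the co-culture from 100 nM in twelve threefold dilutions. Check that each curve has both plateaus before comparing it with its baseline.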